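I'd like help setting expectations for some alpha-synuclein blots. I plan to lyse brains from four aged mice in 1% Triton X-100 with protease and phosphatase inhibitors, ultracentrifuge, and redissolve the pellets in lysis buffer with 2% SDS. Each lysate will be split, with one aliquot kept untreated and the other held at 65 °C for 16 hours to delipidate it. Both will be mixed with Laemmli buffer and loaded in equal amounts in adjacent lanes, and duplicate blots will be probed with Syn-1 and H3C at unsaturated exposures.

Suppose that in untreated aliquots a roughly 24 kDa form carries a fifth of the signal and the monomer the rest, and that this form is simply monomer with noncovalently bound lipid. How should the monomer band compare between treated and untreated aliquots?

If the 24 kDa form is monomer carrying lipid, removing the lipid returns its protein to the monomer position. From 100 units of signal, the untreated lane has 80 in the monomer and 20 above it, while complete conversion puts all 100 in the monomer.

Only one aliquot is heated, so heat damage would not cancel, and a 20% general loss would erase the gain. However, alpha-synuclein has no stable fold to lose, lacks cysteines and is notably heat tolerant. SDS and inhibitors limit aggregation and proteolysis, and both antibodies recognise linear epitopes. Loss on that scale is therefore unlikely in sealed tubes near neutral pH.

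The calculation also assumes that both forms give similar signal per molecule. If lipid masks an epitope or alters membrane retention, the gain will differ. To double the monomer band, though, the upper form would have to be under-detected fourfold, and nothing given suggests that. Agreement between Syn-1 and H3C would argue against local masking.

The treated monomer band should therefore be roughly 25% stronger, or 1.25 times its untreated neighbour, with the 24 kDa band fading and the summed signal about constant. This modest change will need densitometry. Loss of the upper band without any monomer gain would not by itself demonstrate delipidation.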